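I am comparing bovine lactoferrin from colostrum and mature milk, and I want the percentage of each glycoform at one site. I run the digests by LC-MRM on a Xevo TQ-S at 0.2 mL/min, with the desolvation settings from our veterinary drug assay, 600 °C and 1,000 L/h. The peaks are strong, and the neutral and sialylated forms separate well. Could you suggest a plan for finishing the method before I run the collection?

Check the heat and gas first. They can strip sialic acid during spraying and drying, so sialylated forms read low. On this instrument, lowering cone voltage may change nothing while that loss continues.

1. Inject a pooled digest, monitoring the m/z 138 product. At a sialylated parent's retention time, integrate the parent (P) and the form with one fewer sialic acid (D). Calculate the fragmented fraction, F = D/(D + P).
2. Vary desolvation temperature, gas flow and capillary voltage together in a factorial design, with replicated center points near 400 °C, 400 L/h and 3 kV. Expect capillary voltage to matter least.
3. Model F and parent area, and choose minimal F with adequate signal. If your flow needs more gas, remeasure F at each increase.
4. Screen cone voltage and offset, setting them for sensitivity if F stays flat.

The evidence covers only one instrument model and peptide backbone, so let your own F decide. Remaining response differences need calibration and independent validation. Released-glycan HILIC with fluorescence pools all lactoferrin sites, so it can serve as your reference only if you isolate your site's glycopeptides first.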